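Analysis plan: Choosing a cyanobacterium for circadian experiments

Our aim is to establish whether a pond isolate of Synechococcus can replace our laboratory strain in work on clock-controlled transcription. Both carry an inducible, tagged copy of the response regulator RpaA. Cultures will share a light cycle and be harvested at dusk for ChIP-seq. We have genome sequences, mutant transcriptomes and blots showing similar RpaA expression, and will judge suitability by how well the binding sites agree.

A quick overlap of peak lists could reject the pond isolate even though its targets are conserved. Similar expression allows about a fivefold difference in phosphorylated fraction, which can obscure sites in the more phosphorylated strain as well as the less.

1. We will process both strains in replicate at a low dose giving clean peaks and at four times that dose, including untagged and uninduced controls. Blots must confirm that protein rises.
2. We will run cold, unboiled extracts from every condition on Phos-tag gels beside a heated control, dividing shifted by total signal.
3. Sites with enrichment above four and an irreproducible discovery rate below 0.05 in each strain, at either dose, will count as shared. Each dose will also be reported separately.
4. We will read enrichment at individual sites against phosphorylation, keeping promoter and non-promoter peaks apart. Peak totals will not serve as activity estimates.

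Support for this design is narrow, and results elsewhere disagree. Before declaring any target strain-specific, we will check RpaA's response in a kinase-deficient derivative of the more phosphorylated strain.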